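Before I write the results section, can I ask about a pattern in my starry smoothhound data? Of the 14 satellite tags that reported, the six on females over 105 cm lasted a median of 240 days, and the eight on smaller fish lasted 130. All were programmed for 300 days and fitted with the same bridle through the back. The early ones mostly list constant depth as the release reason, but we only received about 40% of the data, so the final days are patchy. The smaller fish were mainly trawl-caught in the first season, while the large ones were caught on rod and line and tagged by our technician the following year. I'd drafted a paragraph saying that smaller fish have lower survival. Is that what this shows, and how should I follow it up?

No, size is confounded with capture method, year and possibly tagger, and tag duration isn't survival. Constant depth can mean a dead fish on the bottom or a shed tag floating.

My best bet is bridles pulling out of thinner backs, since drag can work them through muscle over months, while capture deaths usually occur within days or weeks. Check each tag's final depths, asking the manufacturer to help with gaps. Normal swimming followed by days at the surface suggests shedding, whereas days on the seabed with only tidal variation suggest death. A recovered tag with its bridle still fastened points to pull-through.

Classify fates as completed, shed, dead or unknown, and write that deployments were shorter on smaller fish, stating the confounding. Next time, tag both sizes in one season using rod and line and one tagger, and transmit fewer data products to improve coverage.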